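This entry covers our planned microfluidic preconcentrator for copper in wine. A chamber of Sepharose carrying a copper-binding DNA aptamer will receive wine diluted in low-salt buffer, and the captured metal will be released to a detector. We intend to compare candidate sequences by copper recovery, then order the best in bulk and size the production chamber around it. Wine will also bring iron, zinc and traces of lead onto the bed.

Choose the medium against control DNA before ranking sequences. Lead aptamers on Sepharose retain lead in dilute HEPES, MES or NaCl, but so does control DNA. A ranking by copper recovery alone could likewise reward background binding.

1. **Pack a poly-T bed beside each candidate.** Use 30 mg of the same support, so that differences can be assigned to sequence. This comparison matters most, since even a bed that rejects other metals may hold its target without an aptamer.

2. **Screen several media.** Include 5 mM MgCl₂ alone at pH 6.0, which suppresses control binding of lead in clean solution. Magnesium could be covering nonspecific sites on the DNA and beads, or it could be supporting the lead aptamer's fold. Copper binds both lead aptamer and control sorbents in that medium, so our device may well need another. Also try 10 mM sodium acetate with 10 mM sodium perchlorate, which gives partial selectivity for lead.

3. **Use real wine.** Adjust it to each medium and prepare 1 mL portions with and without 30 ng each of copper, iron, zinc and lead, diluting enough to make the spikes measurable. Behaviour in standards need not carry over to wine.

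4. **Condition with 5 mL, load, and wash with five 1 mL portions.** Start with all these solutions at 4 °C. With lead, the longer wash distinguishes aptamer from control better than one portion does.

5. **Elute at room temperature.** Begin with three 250 µL portions of 1 mM EDTA, pH 6.0, each left for seven minutes. Warming and pausing speed lead release and are worth trying for copper.

6. **Analyse flow-through, washes and eluate.** Subtract the unspiked values. Following every fraction separates poor capture from incomplete release.

Order a sequence and size the chamber only when it returns about 70–80% of added copper, with other metals and poly-T copper below about 15%. If poly-T keeps pace with it, hold the order and screen further media.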